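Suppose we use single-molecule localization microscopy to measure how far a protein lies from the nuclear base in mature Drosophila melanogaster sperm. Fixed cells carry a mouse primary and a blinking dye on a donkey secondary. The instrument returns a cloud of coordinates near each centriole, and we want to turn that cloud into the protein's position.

Coordinates report dye, so the cloud sums target labeling, stray primary and independently bound secondary. Most donkey and goat IgG secondaries bind this region unaided. If a fraction f of localizations is nonspecific, the measured center equals (1 − f) × true center + f × nonspecific center. Better resolution cannot remove that bias.

We must therefore shrink f by substituting a VHH or chicken IgY secondary. Few have been checked, so require a blank nuclear base with secondary alone and with nonimmune mouse IgG. Use identically processed mature sperm, because earlier stages can lack the binding.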